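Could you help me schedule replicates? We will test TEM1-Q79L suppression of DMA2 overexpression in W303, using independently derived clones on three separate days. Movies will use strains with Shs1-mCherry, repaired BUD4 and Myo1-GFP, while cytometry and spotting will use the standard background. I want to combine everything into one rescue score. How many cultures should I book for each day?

Most people would first ask whether your replicates are independent, but separate clones on separate days cover that.

What affects the booking is that your background changes whenever your assay does. A stock's own traits then enter the score, and repetition cannot average them away. Fly workers meet something similar when an inbred control and a mutant hatch about equally badly through different failures, which only staging the embryos reveals.

Your single score would likewise conceal different fates. TEM1-Q79L restores septin clearance and proliferation whether Bud4 is repaired or natively truncated, but, for reasons still unknown, cytometry shows restored division only with the truncation. Pooling would award the filmed cells a complete rescue that they do not achieve.

Book eight cultures daily, 24 in all: control, defect, suppressor and combination, each with both alleles and matched tags. All need cytometry and spotting. Reserve microscope time for at least six per replicate, namely the repaired four and the truncated defect and suppressed strains. Replace the single score with clearance, constriction, division and growth, each analyzed by allele.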